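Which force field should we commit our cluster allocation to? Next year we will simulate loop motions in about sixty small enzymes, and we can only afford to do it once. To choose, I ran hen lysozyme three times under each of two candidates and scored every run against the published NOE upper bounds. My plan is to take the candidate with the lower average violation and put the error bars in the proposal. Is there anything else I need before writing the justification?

**Best answer:** Yes. Lysozyme's error bars omit variation between proteins, which can exceed the force-field difference.

Rescore first, because NOEs reflect ensembles. Combine equal-length runs as R = [mean(r^−p)]^(−1/p), where r is each run's likewise-averaged distance (p = 3 for windows up to roughly the tumbling time, 6 for much longer). Average max(0, R − bound) over all restraints, and check the worst for misassignments.

Then extend your pilot to dozens of proteins and several metrics. Choose using a mixed-effects model with force field fixed and protein random, accepting that the metrics may disagree.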